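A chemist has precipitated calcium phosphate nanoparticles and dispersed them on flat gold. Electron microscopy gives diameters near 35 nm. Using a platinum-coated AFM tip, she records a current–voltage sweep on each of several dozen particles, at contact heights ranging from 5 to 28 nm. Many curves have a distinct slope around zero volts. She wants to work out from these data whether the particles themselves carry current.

Most people would first reason that tunnelling fades within about 2 nm, so any current at greater heights must pass through the particle. To see what this assumes, write the current as a sum over parallel paths:

I = I(particle) + I(leak).

Differentiating near zero bias gives

G = dI/dV = G(particle) + G(leak).

The slope belongs to the particle only where the second term is negligible. Yet leakage can matter up to roughly 20 nm, and neither drying nor reproducibility excludes it. Its mechanism is unsettled and laboratories disagree, some seeing little current beyond a few nanometres. You must therefore measure this term on your own setup, and the steps follow from that.

1. For an insulator, G(particle) is essentially zero, so vaterite particles reveal G(leak). A dead tip would also give zero, so you need gold particles to show that real conduction remains detectable. Both must span the sample's heights.

2. The comparison holds only under matched conditions. Keep substrate, tip type and settings identical, vacuum-dry overnight and measure dry. Take about 100 sweeps on bare substrate to establish the largest measurable G.

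3. Leakage depends on the actual gap, which can be far less than the 35 nm diameter. Record h = z(tip in contact) − z(substrate) each time, locating particles in non-contact mode and lifting between points.

4. Plot G against h for all three materials. Define h* as the height above which vaterite is at the noise while gold stays high. If vaterite never falls, suspect water or contamination.

5. Above h*, G(leak) is negligible, so a clear slope can be assigned to the particle. This is the decisive condition, although it yields neither absolute conductivity nor carrier identity.

Below h*, the two terms cannot be separated, so report any current as indistinguishable from leakage. Thicker, continuous pieces can then provide supporting evidence, whereas loose piles add poor contacts that may mask conduction.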